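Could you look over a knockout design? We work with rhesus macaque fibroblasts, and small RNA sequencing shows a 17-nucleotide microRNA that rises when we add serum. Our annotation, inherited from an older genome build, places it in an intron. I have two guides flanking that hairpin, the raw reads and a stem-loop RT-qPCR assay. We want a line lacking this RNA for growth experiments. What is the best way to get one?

Normally you would cut out the hairpin and trust the genotype, but that assumes nothing else makes the RNA. Older assemblies omit most ribosomal DNA (rDNA), so its products can be assigned to chance matches. Expect about 2G/4^L such matches for length L and genome size G, or roughly 0.4 here.

First, search a telomere-to-telomere macaque assembly and a complete rDNA unit, including spacers, with the mature sequence. The hairpin's flanks could mislead you. Next, realign your reads with multimappers retained and rDNA filters off. Reads extending past the shared sequence help separate loci, as do stranded nascent RNA data.

Treat each hit as a candidate. Human miR-1275 and miR-4466 match both chromosome 6 and transcribed rDNA, yet transcription does not prove that the repeats supply mature RNA. Findings differ between labs and may not carry over to your fibroblasts.

Above all, run your RT-qPCR on sequence-confirmed clones beside parental cells, with a synthetic RNA pool lacking the target as the blank. Begin growth experiments once the signal falls to that blank.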